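A hexane wash is supposed to strip fat from lipid extracts before mass spectrometry. It also draws off some ceramides while sparing phospholipids, so the cleaned extract understates the tissue's share of ceramide.

Deleting corrupted frames is supposed to clean brain scans. Head motion averaged over the surviving frames then omits the worst movements, making the data seem better than they are. Both steps discard relevant evidence selectively.

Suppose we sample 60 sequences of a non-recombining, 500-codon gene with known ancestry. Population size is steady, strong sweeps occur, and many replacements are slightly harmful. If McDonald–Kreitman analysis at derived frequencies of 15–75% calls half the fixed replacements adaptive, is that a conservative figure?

A frequency cutoff is another selective discard, and can hide an entire process. Our hexane layer is the class above 75%, which contains harmful mutations that sweeps are driving towards fixation. Losing it tends to overstate adaptation, so half is no safe minimum.

1. Classify unfixed variants as low (below 15%), medium or high (above 75%).
2. Find R = non-synonymous count/(synonymous count + 1) for each class, bootstrapping whole sequences.
3. With sweeps and R(low) clearly above R(medium), include the high class.
4. With similar values and a high-frequency replacement excess indicating clonal interference, keep 15–75%.
5. If background selection dominates, whatever those ratios show, distrust both windows and consider asymptotic extrapolation.
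6. Record both estimates and their counts.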